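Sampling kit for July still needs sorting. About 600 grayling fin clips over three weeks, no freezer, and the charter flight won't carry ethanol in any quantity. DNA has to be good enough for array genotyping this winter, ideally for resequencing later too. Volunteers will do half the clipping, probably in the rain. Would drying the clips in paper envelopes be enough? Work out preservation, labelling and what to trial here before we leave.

Yes, dried clips will do for arrays and usually for short-read resequencing, but envelopes alone won't dry reliably in rain. I'd add silica gel and airtight boxes.

Take about 5 by 5 mm of fin, blot it, and place it in folded filter paper inside a coin envelope. Get it onto silica as soon as possible, loosely packed, aiming for brittle within 24 hours. Allow roughly 4 to 5 kg of indicating gel in sealed portions. Give each team a small day box, then transfer clips to a camp box nightly and replace spent gel. Wipe, bleach and thoroughly rinse scissors between fish.

Pre-number the envelopes, with a matching waterproof slip inside, and record in pencil on waterproof sheets. Have volunteers work in pairs, with one keeping dry hands for the envelopes.

If keeping paper dry is unrealistic, use prefilled 2 mL screw-cap tubes of salt-saturated DMSO and EDTA buffer, with at least five volumes per volume of tissue. Clear it with the charter first. It also makes a good duplicate for priority fish.

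Start the trial now with a dozen fresh salmonid clips per treatment: promptly dried, left damp for a day before drying, and buffered. Hold them for a month at field temperature, then extract. Look for mostly intact DNA above 10 kb and a fluorometric yield meeting your provider's requirement. Have a volunteer rehearse under a hose, too.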